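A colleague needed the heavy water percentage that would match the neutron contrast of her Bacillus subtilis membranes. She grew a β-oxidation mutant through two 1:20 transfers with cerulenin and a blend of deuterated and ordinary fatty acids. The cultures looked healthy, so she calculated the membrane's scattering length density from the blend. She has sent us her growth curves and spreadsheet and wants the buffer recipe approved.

Healthy growth on supplied fatty acids does not show that they have replaced the native ones. Her buffer calculation assumes they have, yet clearance and adaptation may need five to eight transfers, despite dilution predicting 0.25% carryover after two. That range is only a tentative guide. She should run methyl ester GC/MS at each transfer until native chains are within her tolerance, checking that a parallel culture with cerulenin but no fatty acids fails to grow. She should then recalculate the match, weighting each chain's labeling by its measured abundance at harvest.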